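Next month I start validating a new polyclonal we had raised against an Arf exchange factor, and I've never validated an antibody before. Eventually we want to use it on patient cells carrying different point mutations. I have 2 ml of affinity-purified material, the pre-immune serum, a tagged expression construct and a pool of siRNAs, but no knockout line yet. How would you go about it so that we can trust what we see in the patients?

I'd build the case on signal disappearing when the protein does, testing blotting and staining separately. Aliquot the antibody and start a CRISPR knockout now, unless the gene is essential.

First, blot untreated cells, control siRNA, your pool (10 to 20 nM, 72 hours) and the tagged construct, starting at 1:1,000. You want a band of the right size that fades with knockdown, plus a tagged band that both antibodies recognise. Confirm with two individual siRNAs, and use qPCR if nothing fades.

For staining, try 1:100 to 1:1,000 after both PFA and cold methanol. Mixing knockdown and control cells on one coverslip makes the comparison easy. Check overlap with the tag in low expressers, and include secondary alone and pre-immune IgG at matched concentration. If your immunogen resembles related exchange factors, test those for cross-reaction.

Then repeat the knockdown in the patients' cell type, using several healthy donors to establish the normal range and a lysate dilution series to check linearity.

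Finally, map each mutation against the immunogen, since lost binding can masquerade as lost protein, especially with a peptide antibody. Express each variant in your construct and compare antibody signal with tag signal. A ratio matching wild type means recognition is intact. Otherwise, use an antibody against another region. Blot any patient whose staining looks weak, because a mutant displaced into the cytosol can appear absent.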